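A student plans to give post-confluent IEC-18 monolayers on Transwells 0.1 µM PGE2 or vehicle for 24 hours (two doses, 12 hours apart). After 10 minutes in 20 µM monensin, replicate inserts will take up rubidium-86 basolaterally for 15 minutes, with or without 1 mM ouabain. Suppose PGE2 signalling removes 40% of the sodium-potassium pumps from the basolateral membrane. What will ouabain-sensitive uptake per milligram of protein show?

Let's start with what sets the signal. Rubidium stands in for potassium, so ouabain-sensitive uptake is the number of working surface pumps multiplied by their turnover rate. Ordinarily, losing pumps lets intracellular sodium rise, and the remaining pumps speed up, which could hide the loss. Here, though, 20 µM monensin for ten minutes should load both groups with sodium and push the pumps close to their maximum rate. That leaves little room for compensation, so uptake should track pump number.

Could a day of PGE2 simply damage the cells? To mimic this effect, it would have to disable a large fraction of them while leaving their protein on the filter, since detached cells drop out of both the counts and the protein measurement. But 0.1 µM is an ordinary receptor-activating concentration, and PGE2 in this range tends to protect intestinal epithelium. Two doses give us no good reason to expect such damage.

We should also ask whether the ouabain is sufficient, because IEC-18 cells come from rat and their α1 pump is relatively resistant. With half-inhibition at very roughly 50 to 100 µM, 1 mM should block around 90% or more. Missing the same small fraction in each group trims both absolute values but leaves their ratio intact. The subtraction also removes uptake by other routes, such as the sodium-potassium-chloride cotransporter.

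So we expect ouabain-sensitive uptake per milligram of protein to fall by about 40%, to roughly 60% of the vehicle value. The pumps are too small a share of total protein for their removal to shift the denominator, and any held inside the cell cannot take up rubidium from the bath. The assay should report the loss of basolateral pump capacity as intended.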